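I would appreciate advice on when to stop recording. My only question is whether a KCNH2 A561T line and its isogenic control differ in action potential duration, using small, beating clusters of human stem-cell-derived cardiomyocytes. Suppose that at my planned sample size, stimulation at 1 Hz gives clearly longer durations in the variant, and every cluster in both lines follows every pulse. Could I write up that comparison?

Yes, you could. Spontaneous beats become important when paced clusters look alike, because pacing can miss a real difference. Bias is also a concern when slowly repolarising clusters fail to follow. In the result you describe, the lines are already separated at a common rate and no cluster is lost, so pacing has not hidden your answer. Average at least ten consecutive steady beats per cluster, and report the difference in duration at 90% repolarisation, its confidence interval and the complete capture. Conclude that the lines differ at 1 Hz.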